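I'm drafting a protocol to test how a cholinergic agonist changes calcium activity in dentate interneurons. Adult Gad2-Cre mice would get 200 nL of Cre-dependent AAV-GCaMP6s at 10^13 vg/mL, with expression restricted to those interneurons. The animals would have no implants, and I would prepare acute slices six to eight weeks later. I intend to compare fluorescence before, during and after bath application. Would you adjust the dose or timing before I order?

Your dose and timing are fine. The situation to avoid is a high dose of GCaMP6s in dentate granule cells, as with undiluted AAV9-CaMKII. That causes generalized seizures, which cluster at weeks 6–8 in mice without optical implants, and it is why granule cell experiments call for GCaMP6f or a fiftyfold dilution.

Your Gad2-Cre design restricts the indicator to interneurons, and your mice carry no implants. Under those conditions, full-dose Cre-dependent GCaMP6s does not cause seizures. You therefore have no reason to give up signal or add EEG surgery.

Inject the 200 nL as written, and confirm the expected labeling when you cut slices. Record a stable baseline, apply the agonist, and wash it out, keeping illumination constant. For each cell, subtract background and calculate ΔF/F as (F − F0)/F0, where F0 is its baseline fluorescence. Include vehicle-treated slices to account for bleaching and drift, and group cells by mouse in the statistics.

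Order the GCaMP6s, use it undiluted, and keep your six-to-eight-week window.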